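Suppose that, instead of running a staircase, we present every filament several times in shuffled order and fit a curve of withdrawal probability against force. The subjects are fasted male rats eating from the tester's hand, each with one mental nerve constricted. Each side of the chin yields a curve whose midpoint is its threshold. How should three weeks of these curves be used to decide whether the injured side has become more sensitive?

Write each midpoint as its baseline multiplied by a change factor, I for the injured side and U for the uninjured. With equal baselines, the side ratio equals I/U, which measures I only if U stays at 1.

In hand-fed male Sprague–Dawley rats, I stays near 1 while U approaches 2 by three weeks. The ratio therefore halves without any fall on the injured side. Midpoints also start near or above 15 g, so paw filaments truncate the curves.

Present forces up to 40 g, divide each midpoint by its own preoperative value, and infer hypersensitivity only if I falls below both 1 and the sham value.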